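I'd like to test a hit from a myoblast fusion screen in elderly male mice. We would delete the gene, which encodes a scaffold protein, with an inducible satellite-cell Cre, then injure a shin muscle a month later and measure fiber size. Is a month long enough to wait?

Protein can outstay its gene: resting satellite cells can hold CaMKII three months after tamoxifen. I wouldn't bet either way on your scaffold, so measure it, along with recombination, in clean, freshly sorted cells from uninjured knockouts and controls. If it lingers despite efficient deletion, check once-regenerated muscle too. Should it drop only there, my first try would be to injure, wait eight weeks, reinjure and measure fibers 14 days later, alongside a single-injury group. If it's already gone and you don't need fibers depleted, keep your month and injure once.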